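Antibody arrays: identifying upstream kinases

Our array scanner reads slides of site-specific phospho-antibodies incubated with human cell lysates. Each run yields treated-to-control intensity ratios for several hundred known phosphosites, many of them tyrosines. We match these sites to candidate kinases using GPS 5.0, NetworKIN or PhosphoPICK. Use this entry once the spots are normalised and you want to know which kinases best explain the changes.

The essential task is to compare substrate overlap across cutoffs. Simply selecting high stringency makes GPS 5.0 tyrosine kinases harder to tell apart. This comes from the predictions, so it matters whichever instrument reads the samples.

1. Export unfiltered scores for one human reference proteome and keep known phosphosites. Split them by predictor and kinase class, because pooling can conceal opposite trends.

2. Make low, medium and high stringency sets. The GPS false-positive rates are 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. Use other tools' own levels, as equal labels do not mean equal stringency.

3. Calculate each pair's Jaccard index, J, as intersection size over union size. Count kinases reaching about 0.5 with any other, since enrichment will struggle to resolve them. Independent sets covering fractions p and q of sites give roughly pq/(p + q − pq), which provides a baseline.

4. Connect those pairs in a network coloured by family to see what is being confused. Expect close paralogs with NetworKIN, but distant relatives with GPS tyrosine models.

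5. At high stringency, count kinases per site. Bin sites by number of database listings and compare neighbouring bins with Kolmogorov-Smirnov tests. An upward trend suggests study bias, which deserves attention because antibodies mostly target familiar sites.

6. Where tightening increases overlap, drop the most connected sites and recalculate. This tests whether top scores converge on a shared core. Study bias is an unproven cause and can occur without rising overlap.

7. Select the least overlapping cutoff that covers enough array spots. Try low first for GPS tyrosine, medium or high for PhosphoPICK tyrosine, and high otherwise. Watch coverage with strict NetworKIN, which drops many phosphotyrosines.

8. Report unresolved kinases as groups, and do not require consensus, because predictors often disagree. Confirm leads experimentally, since separation does not demonstrate accuracy.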